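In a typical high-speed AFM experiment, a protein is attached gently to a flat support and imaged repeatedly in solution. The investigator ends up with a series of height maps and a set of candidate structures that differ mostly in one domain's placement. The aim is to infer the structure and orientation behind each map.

Learn states from simulations that include motion between lines, and fit orientation afterward. The reasoning starts with acquisition: each line samples a different instant, hence a different pose. A frame thus splices many poses, whereas a template contains one. Summing mismatch over all pixels lets spliced edges overrule the domain, even given the true tip and a narrow tilt range.

It follows that training images need independently perturbed poses for each line. Minimize state cross-entropy + 100 × mean squared error against unperturbed images, then align the predicted structure with the denoised output. Experimental confirmation is limited, so compare populations with independent measurements.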